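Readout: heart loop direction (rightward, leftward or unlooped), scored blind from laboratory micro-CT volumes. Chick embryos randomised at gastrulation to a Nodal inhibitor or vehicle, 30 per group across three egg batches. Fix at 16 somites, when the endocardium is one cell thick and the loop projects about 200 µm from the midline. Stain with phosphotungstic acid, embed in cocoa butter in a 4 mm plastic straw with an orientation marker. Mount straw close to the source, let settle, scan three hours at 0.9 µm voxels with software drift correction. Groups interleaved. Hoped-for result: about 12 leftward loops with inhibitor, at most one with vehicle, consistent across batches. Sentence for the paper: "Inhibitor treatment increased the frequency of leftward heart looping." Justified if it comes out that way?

The weakest physical link is the mount. Cocoa butter softens not far above room temperature, and three hours near the source could let the specimen creep in ways that drift correction cannot fully undo. A few micrometres of blur could obscure a one-cell endocardium. Your score, however, depends on a loop projecting about 200 µm, or over 200 voxels, so even 20 µm of blur would leave its direction clear. Gross movement would give a visibly spoiled scan, not a convincing mirror image, and interleaving spreads any warming across both groups.

A true left-right mix-up would matter more, but the orientation marker and the embryo's own axes provide the reference. A flipped reconstruction would also make nearly all your controls appear leftward, so it could not produce the result you describe.

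Could treated hearts simply be harder to read? The inhibitor might delay development or reduce looping, but you fix by somite number and have an unlooped category, so a delayed heart need not be forced into a directional call. Staining may shrink treated tissue differently, but shrinkage would not plausibly carry a rightward loop across the midline in a dozen embryos. Blind scoring protects the borderline calls, while randomisation and agreement across three batches address differences among eggs.

Finally, 12 of 30 against one of 30 is 40% against about 3%, with a two-sided Fisher's exact p of roughly 0.001. Your sentence claims only an effect of treatment on loop direction, so it does not depend on proving that the drug acts solely through Nodal, or on distinguishing reversal from randomised laterality.

Yes, if the result comes out that way, the sentence is justified as written. Go ahead as planned.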